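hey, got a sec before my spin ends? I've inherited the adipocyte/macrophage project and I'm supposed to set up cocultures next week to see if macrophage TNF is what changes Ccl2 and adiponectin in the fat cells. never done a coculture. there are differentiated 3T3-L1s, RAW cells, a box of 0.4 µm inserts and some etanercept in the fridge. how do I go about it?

Put the adipocytes in the bottom wells and the RAW cells in the inserts, so they share medium but you can harvest them separately. Run four groups: adipocytes alone and with RAW cells, each with etanercept or human IgG1 control. Etanercept neutralizes mouse TNF, but check that tube's age. Add wells with 10 ng/ml mouse TNF, with and without etanercept, to check that it keeps both Ccl2 and adiponectin near baseline. One gene may need much less TNF than the other, so blocking one doesn't prove you've blocked both.

Use adipocytes around days 8 to 12 of differentiation, ideally with at least 80% carrying droplets. The day before, seed about 100,000 RAW cells per 12-well insert in a separate plate. On the day, give everything fresh DMEM with 10% FBS and no insulin or dexamethasone, typically 1.5 ml below and 0.5 ml above. Add 10 µg/ml etanercept or IgG to both compartments, wait an hour, then move the inserts over. Give the controls empty inserts, and pipette gently, because adipocytes peel easily.

Harvest at 24 hours, plus 48 if you can, since adiponectin falls more slowly than Ccl2 rises. Run qPCR on the adipocytes for Ccl2 and Adipoq against Rplp0 or Tbp. With TRIzol, spin the lysate and remove the fat layer before adding chloroform. Freeze the medium for TNF and adiponectin ELISAs, but remember that secreted CCL2 could come from either cell type. Use triplicate wells and eventually three independent differentiations.

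If etanercept pulls both genes back toward baseline, TNF is contributing, and a partial rescue is quite plausible. If a gene isn't rescued, that only argues against TNF if etanercept blocked that same gene in the TNF wells, against at least as much TNF as the coculture makes. Otherwise, titrate the etanercept against that gene and repeat. If coculture does nothing, check TNF in the medium, as resting RAW cells may make too little. In that case, prime them with 100 ng/ml LPS for four to six hours and wash well before transfer. Treat a cell-free insert identically, since LPS carryover acts directly on adipocytes. RAW conditioned medium is a simpler fallback, though you lose the crosstalk.

After your spin, check that the inserts fit your plates and what day those adipocytes will be on next week.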